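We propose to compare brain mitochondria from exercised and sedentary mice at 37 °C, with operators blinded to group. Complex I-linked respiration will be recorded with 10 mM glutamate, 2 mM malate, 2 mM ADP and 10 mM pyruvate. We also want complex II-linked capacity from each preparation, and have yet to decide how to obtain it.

Operator bias would be the standard criticism, but the blinding answers it. The economical method is to continue in the same chamber, which raises the question of whether products from one stage could restrain the next.

That requires an inhibitor to build up without adequate removal. After an α-ketoglutarate start, oxaloacetate probably does so, lowering succinate rates despite rotenone and masking group differences. Your mixture, however, has no added α-ketoglutarate and supplies ample glutamate, which consumes oxaloacetate. It is already the appropriate background for this comparison.

I recommend the ordinary sequential method. Once the complex I-linked rate is steady, add about 1.5 µM rotenone and then 10 mM succinate, with doses titrated as usual, and compare the plateaus.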